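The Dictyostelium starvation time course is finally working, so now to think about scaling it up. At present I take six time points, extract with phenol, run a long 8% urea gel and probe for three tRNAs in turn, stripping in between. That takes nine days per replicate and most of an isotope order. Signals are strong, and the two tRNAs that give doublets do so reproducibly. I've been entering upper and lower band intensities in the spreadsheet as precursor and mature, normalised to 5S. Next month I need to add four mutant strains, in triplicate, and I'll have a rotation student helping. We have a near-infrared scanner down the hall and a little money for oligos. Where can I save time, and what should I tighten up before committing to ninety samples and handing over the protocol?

The biggest saving is to replace sequential radioactive probing with two-colour near-infrared detection. Before scaling up, though, check that the upper bands really are precursors. Doublets can also be charged and uncharged tRNA, especially after acid phenol, or reflect 3′ CCA trimming, modification or related genes. The upper band can even be the shorter RNA: in starved Trypanosoma brucei, CCA-less tRNA-Thr runs above intact tRNA on 8% urea gels, possibly through altered folding. The order in Dictyostelium needs testing.

Incubate existing RNA in 100 mM Tris, pH 9, at 37 °C for 30 minutes, precipitate, and run it beside untreated RNA. If the doublet collapses, you have been measuring charging. Also try a leader, trailer or intron probe, which should detect a precursor but not the mature band. To test for trimming, deacylate and ligate an adapter using a splint that requires the complete CCA; only intact tRNA should shift. Label the columns upper and lower until then. If charging is responsible, deacylate routinely, or use acid gels to measure it.

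Next, compare 700 and 800 nm probes against isotope on one existing time course. Two rounds cover three tRNAs and 5S, and well-separated targets can share a channel once tested individually. Check membrane background, and dilute the 5S probe with unlabelled oligo. Keep isotope for any weak target, and use minigels only if the doublets still resolve.

Freeze pellets and extract in batches of mixed strains, with wild type in every starvation. Put a pooled reference on each gel, and check that 5S holds steady through starvation. Fix the cell density, harvest timing and quantification rules in writing, then have the student reproduce one wild-type series before starting the mutants.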